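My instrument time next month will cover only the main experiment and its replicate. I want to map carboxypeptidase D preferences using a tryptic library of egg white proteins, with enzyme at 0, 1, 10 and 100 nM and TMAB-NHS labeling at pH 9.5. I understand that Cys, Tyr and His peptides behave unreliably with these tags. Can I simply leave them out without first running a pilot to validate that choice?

Yes, you can adopt the exclusion without a pilot. Yours are the conditions in which hands-on experience shows these peptides wandering between channels irrespective of dose, so taking every decrease at face value risks false substrates. The size of the effect is not established, and filtering has not been shown to give better results than leaving the data whole, but it is a sensible, workable default.

First, change which tag goes with which concentration in the replicate. This takes no extra instrument time and distinguishes cleavage, which moves with the enzyme, from reagent effects, which move with the tag.

Second, set the search for TMAB on Lys and N-termini, with nontryptic C-termini permitted. Add variable Met oxidation, monoiodination (+125.897 Da) and diiodination (+251.793 Da) on Tyr and His, and cyanylation (+24.995 Da) on Cys.

Third, and most important, filter by sequence. Any peptide with Cys, Tyr or His goes, even if you see only its unmodified form. Note how many are removed.

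Fourth, compute 1 − (treated intensity / 0 nM intensity) for everything left. At 100 nM, use working cutoffs of 60% and above for good substrates and from 20% to below 60% for weak ones. Substrates should decline most there, and many will be unchanged at 1 and 10 nM. Some noise will persist. Put increasing products in their own analysis.

You would need an extra test only to draw conclusions about the three excluded residues. That would mean labeling identical enzyme-free aliquots with each tag, pooling them, and searching both that pool and an unlabeled aliquot for the modifications. Only equal channels and negligible side products would justify keeping those peptides.

A general preference map does not require that test. Spend your booking on the two planned runs, apply the filter, and write that Cys, Tyr and His preferences were not assessed, without calling them disfavored.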